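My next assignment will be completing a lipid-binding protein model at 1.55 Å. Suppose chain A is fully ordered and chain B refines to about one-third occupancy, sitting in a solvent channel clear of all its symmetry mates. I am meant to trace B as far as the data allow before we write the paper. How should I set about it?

A temporary tripled cell is useful when a one-third-occupancy chain overlaps its mate and their densities need separating. Chain B touches none of its mates, so its density will be weak but entirely its own. Filling extra reflections from my model would add no information.

I will superpose A as a guide, inspect B at a lower contour, and refine it with a grouped occupancy and noncrystallographic symmetry restraints. Checking R-free, geometry and difference density as I go, I will build B where it sits in the measured cell.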